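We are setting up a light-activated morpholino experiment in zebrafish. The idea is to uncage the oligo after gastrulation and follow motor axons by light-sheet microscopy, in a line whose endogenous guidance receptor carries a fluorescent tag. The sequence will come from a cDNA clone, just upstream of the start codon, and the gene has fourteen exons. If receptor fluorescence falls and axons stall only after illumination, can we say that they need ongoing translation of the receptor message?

Illumination tells you when the oligo became active, but it does not identify the step it disrupted. Once uncaged, it can bind newly made pre-mRNA, and mis-splicing can dim your tag too.

Begin by placing the target on the genome, since cDNA conceals exon boundaries. Flag it if it sits in an internal exon, even an untranslated one, because such targets can cause skipping in zebrafish. Also flag it if it touches or crosses a junction. A junction-spanning oligo can cause intron retention with roughly 12 consecutive bases paired. That comes from slim evidence in Xenopus laevis, so do not use the number to declare your oligo safe.

Next, collect RNA using the dose and illumination planned for imaging, alongside control-injected siblings given the same light. Run RT-PCR across the nearby intron, looking for a longer product, and add a primer inside the intron if it is long. For an internal exon, prime in the exons on either side and look for a shorter product.

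Treat the RNA with DNase and carry a sample without reverse transcriptase through the PCR. Contaminating DNA and normal pre-mRNA pass for retention even when sequenced, so a band counts only when enriched over the siblings. Sequence it once it meets that test.

Then measure the correctly joined message relative to a reference transcript. Nonsense-mediated decay can make a substantial defect look like a trace on the gel. Finally, confirm stalling with a second morpholino that does not overlap the first, and inspect splicing of the receptor's close paralogues.

Unchanged RNA makes a major splicing effect unlikely at that site and stage, although specificity still needs those controls. Less normal product with no new band could reflect decay, failed amplification or reduced expression. With an enriched abnormal band, drop the claim about ongoing translation and present the reagent as a light-activated splice blocker that may also affect translation.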